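When you test whether added pyoverdine (PVD) induces its own synthesis, ferrous sulfate and ferric chloride are not interchangeable, even though Fe(II) oxidizes in air. In Pseudomonas putida shaken in neutral phosphate-succinate medium, fresh 2 µM FeSO4 keeps PVD synthesis negligible for two days, whereas 2 µM FeCl3 induces it. Cultures given 10 µM of their own PVD end at the same level with either salt, above the ferrous control but below the ferric one. The ferric comparison alone therefore shows only repression and hides the stimulation.

Test induction against a ferrous baseline, where just 1 µM of the strain's own PVD raises final PVD to tens of micromolar. A workable procedure follows.

1. Acid-soak glassware for at least two days and rinse 6–7 times with ultrapure water.
2. Prepare pH 7 medium containing, per liter, 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4, 0.2 g MgSO4·7H2O and 4 g succinic acid.
3. Add purified PVD at 0–10 µM, including 0 and 1 µM.
4. Add fresh, 0.2 µm-filtered FeSO4·7H2O to 2 µM, and run 2 µM FeCl3 alongside. Adding iron last is a precaution against precipitation.
5. Suspend a loopful of cells in 1 mL medium and inoculate 10 µL into 5 mL, in triplicate. Shake at 150 rpm and room temperature for two days.
6. Centrifuge at 13,000 g for 5 minutes, read the supernatant at 400 nm (ε = 19,000 M⁻¹ cm⁻¹), and subtract the added PVD.

Iron sufficiency represses siderophore synthesis. One possible explanation for the salt effect is that cells use Fe(II) directly, while poorly soluble Fe(III) leaves them iron-limited. Alternatively, the salts may deliver different amounts of usable ferric iron, making the effect depend on preparation and medium. The low baseline is useful either way. Added PVD is expected to convert Fe(II) to Fe(III)-PVD, so treatment and control probably also differ in iron form.

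The salt effect is established for strain GB-1 under these conditions; elsewhere, treat the salt as a variable that could matter. Comparisons among PVDs added at 10 µM hold with either salt, and a foreign PVD that the strain cannot use stimulates synthesis even against FeCl3.

For a different system, grow two-day triplicates without added PVD, using no iron or 2 µM of each salt, and read OD600 and supernatant A400. Choose the salt giving good growth and negligible PVD or, failing that, remake the stocks and titrate iron to the lowest repressing dose.

By default, test induction against fresh 2 µM FeSO4.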